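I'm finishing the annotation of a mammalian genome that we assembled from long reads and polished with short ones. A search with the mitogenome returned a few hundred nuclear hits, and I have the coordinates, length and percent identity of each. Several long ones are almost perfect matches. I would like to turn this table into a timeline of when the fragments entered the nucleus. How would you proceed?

Tables like yours come from a consensus of reads, and cells supply far more copies of mtDNA than of any nuclear locus. During assembly or polishing, those reads may replace an old insertion's distinguishing bases. It stays correctly placed, yet can climb from around 90% to 98% identity and lose four fifths of its apparent age. This explanation is unproven and most hits will be sound, so check them individually.

First, retrieve each locus by its flanks from independent assemblies of your species and its relatives.

Next, add an identity column for each assembly, always aligning against the same doubled mitogenome. This matters most, because an overwritten copy passes a simple presence check. Flag any value several points above its orthologues.

Then reconstruct flagged loci, and those without a comparison, from raw long reads that extend into the flanks. Leave unresolved loci off the timeline, labelled as unverified and potentially much older.

Finally, date the corroborated sequences and show ranges consistent with their distribution among species. Believe a young date when independent sequences agree and close relatives have the empty site.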